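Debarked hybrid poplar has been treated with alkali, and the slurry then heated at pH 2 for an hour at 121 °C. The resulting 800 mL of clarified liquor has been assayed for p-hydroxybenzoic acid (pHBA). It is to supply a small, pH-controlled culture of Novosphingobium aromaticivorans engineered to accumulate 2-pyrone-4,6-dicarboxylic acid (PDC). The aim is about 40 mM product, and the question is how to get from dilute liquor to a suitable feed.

The usual route is to extract at pH 2, evaporate and neutralize the oil with ammonia, but this apparently collects other acids that all consume base. The cells receive the resulting ammonium whether or not they can use those acids.

Let R be moles of ammonium per mole of pHBA in the neutralized feed. Supplying pHBA to a cumulative concentration C brings R × C ammonium. Making PDC generates acidity, so pH control adds a further k × C. Conversion begins to suffer above roughly 100 mM ammonium, giving

C < 100 mM/(R + k).

Take k as 0.6 until you have measured it. A crude oil with R around four permits only about 20 mM pHBA, half what the target requires, and co-extracted aromatics will not close the gap. With R near one, the limit is about 60 mM. Lowering R is therefore the main task.

1. Raise the liquor to pH 5.5, where stronger acids should remain ionized in the water. Extract twice with 800 mL of ethyl acetate and check pHBA recovery.
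2. Return the pHBA to plain water using about twenty 200 mL washes, leaving colored material in the solvent. Maintain at least 500 mL of ethyl acetate, and assay the washes to decide when to finish.
3. Rotary-evaporate the combined washes to about 75 mM pHBA.
4. Neutralize with ammonium hydroxide, as sodium inhibits more strongly.
5. Determine R and apply the inequality. If R greatly exceeds one, repurify or accept a weaker feed.
6. Dilute into medium to about 45 mM pHBA and 50 mM glucose, and feed in increments that hold reactor pHBA under 20 mM.
7. Look for nearly one PDC per pHBA. Lingering pHBA or protocatechuate indicates stress.

These limits rest on sparse evidence, and biomass feeds beyond about 50 mM remain unproven. Unidentified organics may also inhibit, which you can check using pure pHBA at the same ammonium level.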